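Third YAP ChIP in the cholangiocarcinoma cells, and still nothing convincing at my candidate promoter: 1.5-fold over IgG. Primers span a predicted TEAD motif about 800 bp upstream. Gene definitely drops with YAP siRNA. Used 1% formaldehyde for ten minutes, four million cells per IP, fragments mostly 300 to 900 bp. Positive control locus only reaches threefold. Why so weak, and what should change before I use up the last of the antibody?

With the positive control at only threefold, the ChIP itself is weak, most likely from crosslinking, since YAP binds DNA indirectly through TEAD. Try 2 mM DSG in PBS for 30 to 45 minutes before the formaldehyde. Use ten million subconfluent cells per IP, as crowding drives YAP out of the nucleus, and reoptimise sonication to 200 to 500 bp.

Test that chromatin with a TEAD antibody first, aiming for tenfold or more at CTGF or ANKRD1 over a negative region. If TEAD works but YAP then fails, switch antibody or use tagged YAP.

Your primers may also miss the site, because YAP mostly binds distal enhancers. Design more from public TEAD4 and H3K27ac peaks. If those are negative despite strong controls, the regulation may be indirect.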